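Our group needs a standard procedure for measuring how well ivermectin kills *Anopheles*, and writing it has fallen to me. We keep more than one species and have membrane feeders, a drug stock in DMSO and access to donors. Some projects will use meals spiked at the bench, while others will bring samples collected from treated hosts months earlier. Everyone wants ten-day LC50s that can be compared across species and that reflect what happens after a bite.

These data come from rearing females, giving them one drugged meal and counting deaths, so every LC50 reflects the meal and the earlier diet as well as the drug.

The meal is my first concern. Plasma stores conveniently and gives normal-looking controls, yet dose for dose it is less lethal than whole blood to *An. dirus* and more lethal to *An. minimus*. The reversal is unexplained, so I cannot borrow a correction between species. Diet comes next, because extended vitamin feeding can raise the LC50 by well over half in *An. dirus*. My procedure will be as follows.

1. I will offer 5% multivitamin syrup with 5% sucrose for 48 hours after emergence, then switch to 10% sucrose, changing the cotton daily.
2. I will use fresh whole blood wherever possible. Mosquitoes feed poorly on thawed whole blood, so stored samples must be separated at collection and frozen as plasma.
3. I will restore stored plasma with fresh, compatible red cells to a hematocrit of about 0.45 for humans or 0.35 for cattle. Meal concentration equals plasma concentration × (1 − hematocrit).
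4. I will test restored against fresh blood in every species at matched, partly lethal concentrations, since their equivalence is not established.
5. For spiking, I will dilute the stock in plasma in amber glass, using AB-positive plasma for human blood, and add one part to 99 parts blood. Saline in plastic can lose much of the drug.
6. After piloting each species' range, I will feed females aged 5–7 days following 16–20 hours on water, then score engorged ones for ten days on 10% sucrose.
7. I will fit mortality = b + (1 − b) × C^h / (LC50^h + C^h), where C is concentration, b is baseline mortality and h is slope.

Two days of vitamins seem to improve control survival with little LC50 inflation, but the support is narrow and the benefit uncertain. My first runs will include sucrose-only females from the same cohort to check both points. I will recheck whenever the species, syrup or compound changes.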